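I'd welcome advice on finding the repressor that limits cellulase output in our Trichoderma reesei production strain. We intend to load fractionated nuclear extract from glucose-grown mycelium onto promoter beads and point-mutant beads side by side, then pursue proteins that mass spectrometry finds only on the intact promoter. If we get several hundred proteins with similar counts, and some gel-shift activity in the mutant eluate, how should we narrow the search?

Crowded lists and active controls arise when beads collect bystanders and mutant DNA catches some factor, so subtraction could eliminate your repressor. Move each supernatant to fresh beads of the other type, letting intact DNA deplete the control first. This suits the fly factor Elba, though it may offer your fungus no advantage. Try it small, with matched bead volumes, checking all four eluates by gel shift and silver stain. If round two retains most promoter-bead activity with less background or leakage, scale up, subtract, and rank by spectral count. If not, stay with one round.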